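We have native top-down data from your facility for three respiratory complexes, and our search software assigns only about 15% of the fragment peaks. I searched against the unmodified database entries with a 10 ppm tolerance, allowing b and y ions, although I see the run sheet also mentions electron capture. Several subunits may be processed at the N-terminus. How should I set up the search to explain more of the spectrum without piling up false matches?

Add c and z• ions for any electron capture scans, then allow N-terminal processing. One wrong terminus shifts every b and c ion, so these changes should recover the most. I'd work in this order:

- Check the activation in each scan header. Use b/y for collisional scans, c/z• for electron capture, and both for combined activation. Allow hydrogen transfer for c/z ions.
- Deconvolve with signal-to-noise above about 3, and exclude precursors and charge-reduced species before scoring.
- Search a small database of known subunits, allowing methionine removal, acetylation and annotated signal or transit peptide cleavage. Include formylation for bacterial or mitochondrially encoded subunits.
- Where only y or z ions match, scan N-terminal truncations against the intact subunit mass. A leftover mass difference may be a cofactor, such as covalent haem or flavin.
- Recalibrate on confident matches and tighten to 3 to 5 ppm if the errors allow.
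- Add water and ammonia losses last, only alongside a matched parent fragment.

Leave internal fragments out until the proteoform is settled, because they match readily by chance. Repeat each search against shuffled sequences and keep changes that raise real matches much more than decoys.

If a strong spectrum remains unexplained, search sequence tags against the whole proteome for a co-isolated subunit. Many peaks normally stay unassigned, so judge success by intact mass agreement and fragment ladders.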